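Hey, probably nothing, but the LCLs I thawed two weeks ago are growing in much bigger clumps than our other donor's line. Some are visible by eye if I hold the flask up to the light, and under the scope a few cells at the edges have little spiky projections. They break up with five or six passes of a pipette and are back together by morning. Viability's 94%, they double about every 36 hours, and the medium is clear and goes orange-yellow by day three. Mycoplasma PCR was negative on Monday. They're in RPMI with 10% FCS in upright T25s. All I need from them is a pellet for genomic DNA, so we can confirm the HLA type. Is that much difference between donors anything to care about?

No, those sound like healthy LCLs. Clump size varies a lot between donors, largely through differences in adhesion molecules, and the spiky projections are normal. Go ahead and make your pellet.

1. Pipette the clumps apart, count, and take 2 to 5 million cells.
2. Spin at 300 g for 5 minutes, wash once in PBS, and remove all the liquid.
3. Extract straight away or freeze the dry pellet at -20°C or -80°C. Resuspend it fully in PBS before adding lysis buffer so it lyses evenly.

A standard column kit should give you plenty for HLA typing, though check what concentration the typing lab wants. If stocks are low, freeze a few viable vials while they're growing this well.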